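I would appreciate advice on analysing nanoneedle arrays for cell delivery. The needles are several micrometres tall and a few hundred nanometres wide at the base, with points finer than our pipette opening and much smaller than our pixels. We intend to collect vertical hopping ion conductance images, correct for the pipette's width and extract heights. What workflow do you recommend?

Establish that the needles are detectable before correcting their widths. Calculate arctan[(base width − tip width)/(2H)], where H is height. If the walls lie within a few degrees of vertical, points as fine as yours may leave no peak. The current barely drops until the pipette nears the substrate, and no width correction can restore an unrecorded needle.

Angle the pipette and its hopping motion to face the walls better, starting around θ = 35° above the substrate. Retract farther than H/sin θ for isolated needles. Expect hidden stretches H/tan θ long, and reach them by rotating the array.

The raw needles will look like steps. After slope correction and coordinate rotation, height is w sin θ + u cos θ, with w directed back along the pipette and u its upward perpendicular. Check shape and spacing against electron micrographs, and determine noise on a grid at your chosen angle.

The limits of detection are poorly established, so try your aperture, setpoint and pixel size on a reference array and inspect it for damage.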